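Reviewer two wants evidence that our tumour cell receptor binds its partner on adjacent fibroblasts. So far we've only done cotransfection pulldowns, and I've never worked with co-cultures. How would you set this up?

I'd do a co-culture co-IP, with FLAG-tagged receptor in the tumour cells and HA-tagged partner in the fibroblasts, so that any complex containing both tags must come from two cells. Put the tags on the cytoplasmic ends and use stable lines, since fibroblasts often transfect poorly.

Check whether the tumour cells also make the partner, even weakly, as some receptors may need it in their own membrane to capture a neighbour's copy. If they do, or your first co-culture is negative, include tumour cells expressing FLAG receptor plus Myc-tagged partner. Only HA reports binding between cells, so keep it in the fibroblasts.

Seed about 1.5 million of each per 10 cm dish in a medium both tolerate, aiming for confluence at 24 to 48 hours. Pilot a few ratios, as tumour cells can overgrow. Lyse directly on the dish, without trypsin, in cold buffered saline with 1% NP-40, protease inhibitors and 1 mM calcium. Immunoprecipitate FLAG from about 1 mg of protein and blot for HA.

The essential control is growing the lines separately and combining them at lysis, which reveals binding in the tube. Also include a co-culture lacking the FLAG tag, and a transwell culture to check for transfer of shed partner. If the signal is weak, crosslink intact cells with 1 mM DTSSP in PBS for 30 minutes, then quench with Tris, treating controls identically.

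Add images of both proteins concentrating at mixed contacts, with one population dye-labelled. If the reviewer wants endogenous proteins, proximity ligation is the better choice, using partner-knockout fibroblasts as the control, though it shows closeness rather than direct binding.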